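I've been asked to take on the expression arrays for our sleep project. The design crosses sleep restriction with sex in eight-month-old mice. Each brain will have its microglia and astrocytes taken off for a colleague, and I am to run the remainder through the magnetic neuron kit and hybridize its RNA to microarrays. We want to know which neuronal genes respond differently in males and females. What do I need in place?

An array pools every cell in the tube, just as bulk sequencing does. I can't assume the tube holds only neurons, because the cocktail gives 90% purity in some labs and leaves lots of endothelium or oligodendrocytes in others. Uneven leftovers could hand me a false interaction between sex and sleep. I need a practice brain of the same age.

First, I'll reserve some unsorted suspension. After the CD11b and ACSA-2 removals, I'll divide the remainder in two, which lets me try CD31 beads at once, since their added value is still unclear.

Second, each half goes into 80 µL of ice-cold DPBS containing calcium, magnesium and 0.5% BSA, followed by 20 µL of cocktail for 5 minutes at 2–8°C. Both then get 20 µL of anti-biotin MicroBeads, and one also gets 10 µL of CD31 MicroBeads, for 12 minutes at that temperature. I'll top up to 500 µL, apply each to a rinsed LS column on the magnet, and pool what runs through with two 1 mL washes.

Third, I'll count cells, quantify RNA and run RT-qPCR for Map2, Cldn5, Pecam1, Olig2, Kcnj8, Aif1 and Gfap. For each contaminant marker, I'll calculate D = Ct(marker) − Ct(Map2). Its fold depletion is about 2^(D sorted − D unsorted), which tells me about enrichment but not percentage purity.

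Fourth, I'll compare the yield with the array's input requirement. Sequential sorting of older brains can leave just tens of thousands of cells. If RNA is short, all four groups will get the same low-input amplification.

Then I'll fix the protocol. If Olig2 hasn't dropped, I'll insert anti-O4 depletion ahead of the cocktail. If endothelium survives the cocktail and CD31 beads lower it at a tolerable cost in cells, they stay in. If the plain half is already clean, I'll run the cohort with the kit as supplied.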